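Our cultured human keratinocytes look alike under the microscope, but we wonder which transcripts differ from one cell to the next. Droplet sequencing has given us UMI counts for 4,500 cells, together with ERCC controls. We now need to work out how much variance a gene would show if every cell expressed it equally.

Suppose a gene forms a constant fraction p of transcripts. Sampling N_i endogenous molecules gives k_i ≈ Poisson(N_i × p), so N_i × var(k_i/N_i) = p. Estimate p by M = Σk_i/ΣN_i. Across n cells, V = ΣN_i(k_i/N_i − M)²/(n − 1) then has expectation p too. Thus V = M is your baseline, and V/M is your score.

Exclude ERCCs throughout. They can carry extra noise that endogenous genes lack, so a curve fitted to them hides variation. Reports from different labs conflict, so test the equality on droplets of uniform RNA.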